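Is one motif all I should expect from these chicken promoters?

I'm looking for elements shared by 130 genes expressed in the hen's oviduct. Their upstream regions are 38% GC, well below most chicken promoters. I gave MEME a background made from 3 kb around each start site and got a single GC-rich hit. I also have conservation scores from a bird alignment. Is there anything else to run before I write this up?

Yes, repeat the identical search with a background trained on every chicken promoter. Your present model makes short AT-rich words look ordinary, so a functional site with modest enrichment can be lost among all the motifs being considered. Combine the candidates from both runs, because either background can miss something.

New hits might merely reflect base composition, so scan for each and test it separately. For enrichment, compare its count with 10,000 shuffles that preserve dinucleotides, taking p as the share that reach your count. For position, compare the nearest 200 upstream bases with the preceding 200, using a one-sided binomial test on the combined site count with probability 0.5. For conservation, compare site bases with other promoter bases by a one-sided rank-sum test. Adjust for the number of motifs, lead with those passing everything, and inspect position plots before dismissing others.

The evidence for this comes from a single mammalian gene family. See whether your settings find established oviduct elements before reporting that anything is absent.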